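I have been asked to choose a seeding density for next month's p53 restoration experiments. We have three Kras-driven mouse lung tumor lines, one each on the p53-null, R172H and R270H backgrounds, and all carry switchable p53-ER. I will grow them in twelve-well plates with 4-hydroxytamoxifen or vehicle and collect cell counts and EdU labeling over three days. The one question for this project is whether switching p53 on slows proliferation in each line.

Before I book the hood, is plastic good enough? It can mislead with these lines when the question is whether p53 kills. Apoptosis can be detectable at 72 hours in Matrigel while monolayers show only slowed growth. Results differ between labs, so anyone asking about death should check their own cells against vehicle in both formats, counting floating cells too.

My question, though, is only about proliferation. Monolayers detect that slowdown in all three of these genotypes. Gels would cost time and reagents without changing the answer I need, so the usual assay fits.

1. I will seed each line at a few densities and choose one that leaves vehicle wells subconfluent at 72 hours. Crowded controls would slow down on their own and shrink the difference.
2. At that density, I will set up replicate wells and take a starting count.
3. I will add 100 nM 4-hydroxytamoxifen or an equal volume of vehicle. Cells lacking p53-ER will get the same treatments, so that I can spot effects of the drug itself. If they die, I will fix that first.
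4. I will count cells at 24, 48 and 72 hours, and give parallel wells an identical EdU pulse before fixing them.
5. For each line, I will compare the growth curve and the EdU-positive fraction with its own vehicle control, then repeat the experiment on separate days.

If the counts rise more slowly and fewer cells take up EdU, I will write that restoring p53 slows proliferation. That wording covers what I measured and makes no claim about whether cells also die.

I am going ahead with the twelve-well plates as planned.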